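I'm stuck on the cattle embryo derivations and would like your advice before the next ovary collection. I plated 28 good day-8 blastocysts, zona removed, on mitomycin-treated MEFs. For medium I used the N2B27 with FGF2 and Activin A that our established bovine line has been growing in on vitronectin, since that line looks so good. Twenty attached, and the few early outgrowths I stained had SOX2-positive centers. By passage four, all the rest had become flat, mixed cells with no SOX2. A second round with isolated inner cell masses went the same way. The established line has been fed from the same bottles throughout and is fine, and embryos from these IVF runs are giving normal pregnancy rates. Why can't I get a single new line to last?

My best bet is that you're missing a Wnt inhibitor. Bovine outgrowths generally lose SOX2 and differentiate on MEFs in FGF2 and Activin alone, probably because the feeders supply Wnt. An established line on vitronectin escapes that signal, which would explain why yours thrives on the same bottles. Results without the inhibitor vary between labs, so test it as below, and check whether your line's original recipe included IWR-1.

For the next collection:

1. Add 2.5 µM IWR-1 (the active endo form) from plating onward, with 20 ng/mL FGF2, and feed daily once attached. Activin is optional during derivation on MEFs.
2. Split the embryos between your current medium and medium with IWR-1, then stain sister wells for SOX2 and OCT4 at passages two and four. Retention only with IWR-1 would confirm the cause.
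3. Passage at about seven days onto fresh MEFs, with 10 µM Y-27632 for 24 hours. Pick the compact centers if flat cells are taking over, but keep unpromising wells, since clear colonies can take several passages to appear.
4. Freeze early stocks before moving to vitronectin, keeping IWR-1 and including 20 ng/mL Activin.

If IWR-1 was already present, or both groups fail, suspect the inhibitor stock or the feeders, since your vitronectin line may need neither. Try fresh IWR-1 and a proven MEF batch, plated a day ahead at roughly 30,000 to 50,000 cells/cm². After that, consider hypoblast overgrowth, which isolating the inner cell mass doesn't prevent. If the flat cells stain for GATA6 or SOX17, pick earlier and try day-7 embryos.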